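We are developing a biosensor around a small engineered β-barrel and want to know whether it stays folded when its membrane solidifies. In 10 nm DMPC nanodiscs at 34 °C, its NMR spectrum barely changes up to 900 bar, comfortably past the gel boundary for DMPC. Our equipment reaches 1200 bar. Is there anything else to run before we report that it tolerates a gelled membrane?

Yes, because your membrane probably stayed mostly fluid. One barrel can effectively lower the melting point by 10 °C, adding about 600–650 bar and moving your midpoint to nearly 1200 bar.

Rerun at 25 °C, expecting a midpoint around 600 bar. The shift is uncertain for a new protein, so follow that sample's acyl-chain proton intensity in 100 bar steps, allowing 15 minutes each. Judge the fold well beyond the sigmoidal drop. Even there, claim tolerance only of outer-lipid gelation, as simulations indicate that the two adjacent shells remain fluid-like.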